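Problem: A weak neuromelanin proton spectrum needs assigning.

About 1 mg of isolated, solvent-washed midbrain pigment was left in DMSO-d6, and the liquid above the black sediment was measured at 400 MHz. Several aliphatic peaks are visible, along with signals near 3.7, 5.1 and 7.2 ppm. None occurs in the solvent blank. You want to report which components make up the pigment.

Cause: Roughly 95% of neuromelanin stays undissolved, so traces released from it look disproportionately large. A blank never touches the pellet and cannot expose them. Assigning this first extract would exaggerate aromatic and protein content.

Remedy: Keep the sediment, because step 3 matters most.

1. Prepare each extract by stirring very slowly for 48 hours in 0.7 mL DMSO-d6. Skip sonication, which is unnecessary and has untested effects. Centrifuge and take only clear supernatant.
2. Use WATERGATE water suppression, 1.5 Hz line broadening and about 8,000 scans, adjusted for signal-to-noise at 5.1 ppm.
3. Re-extract the same pellet two or three times, measuring identically. Dolichol should remain at 1.6, 2.0 and 5.1 ppm. Expect to lose 7.2 ppm, which must not be called melanin, and 3.7, 4.6 and 5.5 ppm, probably associated protein.
4. Run water-suppressed DOSY, initially with a 200 ms diffusion time, 2 ms gradients and 32 gradient strengths. Distrust anything diffusing faster than the 5.1 ppm signal. Watch for contaminants at 6.5, 8.2 and 8.5 ppm.
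5. Confirm by COSY and HSQC that 5.1 ppm correlates with protons at 2.0 ppm and carbon near 125 ppm. Signals at 0.85 and 1.2 ppm, uncorrelated with dolichol, represent other, saturated chains.
6. Convert each diffusion coefficient D to a radius, r = kT/(6πηD), and molar mass, M = (4/3)πr³ρN. Use Boltzmann's constant k, absolute temperature T, viscosity η = 2.2 mPa·s at 25 °C, assumed density ρ = 1 g/cm³ and Avogadro's number N, in consistent units. Expect about 1.4–52 kDa for spheres.

Limits: You mainly see lipids and cannot quantify the proton-poor melanin. Persistence suggests covalent attachment without proving it, and diffusion cannot distinguish free dolichol (1.3 kDa) from the smallest components. If material permits, check the residue by high-resolution magic-angle spinning NMR. It appears similarly connected, with more dolichol and less saturated lipid. That comparison and the solubility estimate rest on one brain region, and dolichol may not dominate in corpus callosum pigment.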